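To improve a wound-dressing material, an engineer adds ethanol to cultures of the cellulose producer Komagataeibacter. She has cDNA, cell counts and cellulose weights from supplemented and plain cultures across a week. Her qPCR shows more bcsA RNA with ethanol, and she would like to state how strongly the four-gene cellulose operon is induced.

Quantify all four genes throughout the week, and compare each with cellulose per cell. The need follows from writing another gene's abundance as B = A × r, where A is bcsA abundance and r is their ratio. Then log2 fold change in B equals that in A plus that in r.

Measuring only bcsA assumes the last term is zero. Co-transcription doesn't guarantee this, because altered termination, internal initiation or decay could cancel or reverse the rise. With near-perfect efficiency, estimate that term as the plain cultures' Cq gap (B minus A) minus the supplemented cultures' gap. Until then, claim induction only for bcsA.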